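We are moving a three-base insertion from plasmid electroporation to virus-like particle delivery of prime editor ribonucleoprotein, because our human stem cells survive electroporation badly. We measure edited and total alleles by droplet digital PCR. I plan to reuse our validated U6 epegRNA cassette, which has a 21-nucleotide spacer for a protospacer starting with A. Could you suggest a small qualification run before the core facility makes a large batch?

Use the run to compare spacer designs. Your twenty-first base is almost certainly a G added for the promoter. Validation with plasmid does not carry over, because sustained expression can compensate for a handicap that a short pulse of packaged editor exposes. At a susceptible site, expect to forfeit about two-thirds or more of your editing.

First, make two cassettes with 20-nucleotide spacers. One should match the protospacer exactly, and the other should have its initial A changed to G. Confirm by sequencing that no additional G precedes either.

Next, ask the core for small parallel lots of these and your current cassette, concentrated identically. Equalize particle numbers by capsid ELISA and treat replicate wells at several doses.

Around day three, calculate edited copies over total target copies from the Poisson-corrected droplet counts. Compare where the response has not leveled off, and sequence the best sample to confirm clean insertions.

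Scale up whichever performs best. The benefit depends on sequence and has been examined at few sites, so let your pilot decide.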